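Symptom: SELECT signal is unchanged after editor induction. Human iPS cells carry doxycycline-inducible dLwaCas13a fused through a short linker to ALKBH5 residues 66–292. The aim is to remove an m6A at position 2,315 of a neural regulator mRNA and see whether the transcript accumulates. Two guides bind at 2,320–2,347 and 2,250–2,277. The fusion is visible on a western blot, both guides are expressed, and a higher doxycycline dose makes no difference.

Likely cause: Neither guide covers position 2,315. Binding next to the site looks right because ALKBH5 prefers single-stranded RNA, but with this editor a gap as small as 3 nt can mean no demethylation. Distances that suit full-length ALKBH5 on dCas13b do not apply.

Remedy:

1. Redesign across the adenosine. Treat 2,315 as position 0 and take −14 to +13, which is 2,301–2,328. Confirm that this 28-nt window is unique and use its reverse complement as the spacer. This is the change most likely to rescue the experiment.

2. Add windows 2,296–2,323 and 2,306–2,333, since the ideal position within the spacer is unknown. Keep an old guide as a likely negative control. The narrow boundary is not widely tested, and this will show whether it holds for your transcript.

3. Check that the editor is the cytoplasmic version. A nuclear editor can remove the mark without raising abundance, so it is a poor choice for studying YTHDF2-mediated decay.

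4. Induce for about 24 hours and repeat SELECT. For each sample, ΔCt is the target Ct minus the Ct at an unmethylated position on the same transcript. ΔΔCt is induced ΔCt minus uninduced ΔCt, and relative product is 2^(−ΔΔCt). Keep the guide with the greatest increase, because more product means less methylation. Expect partial removal. Avoid judging success by MeRIP alone, which pools adjacent sites and can understate the change.

5. Run the chosen guide with the inactive H204A fusion, include a non-targeting guide, and measure abundance in each. The new guide sits on the reader's binding site, so count a fall in input-normalised YTHDF2 RIP signal as demethylation only to the extent that it exceeds the H204A fall.

6. Assay close neighbouring m6As separately rather than assuming they were spared.

If you change the Cas13, linker or enzyme, tile overlapping and flanking guides again.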